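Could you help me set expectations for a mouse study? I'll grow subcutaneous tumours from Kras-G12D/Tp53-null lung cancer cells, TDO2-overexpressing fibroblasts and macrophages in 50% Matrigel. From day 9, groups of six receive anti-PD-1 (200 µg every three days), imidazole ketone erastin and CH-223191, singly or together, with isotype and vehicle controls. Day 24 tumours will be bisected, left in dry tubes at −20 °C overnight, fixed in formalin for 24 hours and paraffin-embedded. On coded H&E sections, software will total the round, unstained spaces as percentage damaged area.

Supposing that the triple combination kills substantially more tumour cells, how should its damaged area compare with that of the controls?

The obvious expectation is that more killing leaves more gaps in the tissue, so the triple combination should have the highest percentage of damaged area. That requires the round, unstained spaces to have been made by cell death in the mouse.

The overnight step at −20 °C undermines this. Unfixed tissue in a dry tube freezes slowly, allowing large ice crystals to grow, push cells aside and rupture membranes. After thawing and fixation, their positions remain as empty holes and clefts, which are just what your software will count. This will affect every tumour, including controls, and can occupy a substantial part of a section.

Handling all groups alike does not make this a constant background that you can subtract. Ice formation depends on specimen size, water content, cell density and residual Matrigel, all of which may change with treatment. A small responding tumour will freeze differently from a large control, while oedematous or necrotic regions may develop more holes. The bias could run either way, and coding the slides cannot remove it. Empty space is also a poor measure of death even in well-preserved tissue, because necrosis usually appears as pink material with fragmented or missing nuclei, and dead cells may have been cleared by day 24.

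Put the halves for histology straight into neutral buffered formalin for about 24 hours, and snap-freeze the other halves if you need them for biochemistry. Score necrosis and viable tumour area by morphology, alongside tumour weights and growth curves. TUNEL can support cell death, and 4-HNE staining can support lipid peroxidation.

As planned, expect holes in all groups and no dependable ranking. The triple combination could score higher, similar or lower despite killing substantially more cells, because the measurement would largely reflect freezing damage.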